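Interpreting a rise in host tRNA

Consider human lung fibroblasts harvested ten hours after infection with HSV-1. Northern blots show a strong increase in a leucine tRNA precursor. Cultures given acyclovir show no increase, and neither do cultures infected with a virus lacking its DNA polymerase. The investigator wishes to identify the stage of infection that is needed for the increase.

The conventional reading assigns the effect to DNA replication or late genes. It overlooks the steep fall in total viral RNA that accompanies either block. Expression and replication must be separated experimentally.

First, repeat the infections with mock controls and an ICP4 mutant. This is the decisive addition, since it overproduces immediate-early transcripts without replicating and can leave a few times more viral RNA than a polymerase-null virus. A mutant with no immediate-early expression tests whether entry suffices.

Second, record genome amplification, viral gene classes and tRNA for each infection. Score precursors separately, because the stable mature pool moves little.

Third, sequence every condition, including the drug-treated one. Add spike-ins to equal total RNA before ribosomal depletion, verify stable rRNA, and report viral reads per million spike-in reads.

Induction by the ICP4 mutant, backed by genome qPCR and an independent tRNA assay, shows that replication is not strictly required, although it may contribute normally. That RNA amount is the trigger has only correlational support. Test existing deletions of candidate transcripts against their parental strains before favoring it.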